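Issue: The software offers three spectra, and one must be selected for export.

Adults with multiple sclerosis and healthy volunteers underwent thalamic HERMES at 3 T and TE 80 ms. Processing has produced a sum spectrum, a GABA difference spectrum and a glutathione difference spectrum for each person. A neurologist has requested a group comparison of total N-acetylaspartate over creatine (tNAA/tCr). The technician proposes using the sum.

Resolution: Use the sum as proposed. It contains all the transients, and both tNAA and creatine remain prominent singlets at this echo time.

Check the fits near 2.0 and 3.0 ppm, remove scans that fail your normal quality limits, and export the ratio. Compare groups with linewidth and your planned covariates in the model. Report the echo time, because the ratio carries T2 weighting.

The time to hesitate is when the requested metabolite is glutamate plus glutamine (Glx), whose overlapping multiplets are weakened at long TE. Adult Glx commonly has a greater between-person coefficient of variation in the sum than in the GABA difference spectrum, even though nothing is subtracted, and it may shift with linewidth. Neither version can be trusted to preserve the short-TE PRESS ranking, whatever scale factor is applied. Reports on that are inconsistent across sites, so a future Glx request would call for a local check against PRESS.

The neurologist asked for tNAA/tCr, so the standard export can go ahead.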